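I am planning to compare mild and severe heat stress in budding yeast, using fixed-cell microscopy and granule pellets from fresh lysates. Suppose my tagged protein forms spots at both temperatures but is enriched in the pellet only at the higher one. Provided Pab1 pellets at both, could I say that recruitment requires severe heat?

No. Pab1 cannot vouch for your protein. Tpk3-GFP gives exactly that pattern, yet becomes enriched at 37°C when crosslinked before lysis. Yours may differ, so compare native and crosslinked halves of stressed and unstressed cultures. After treatment, fix with 1% formaldehyde for 1 hour in ice water, quench with 0.1 M glycine, then wash, lyse and fractionate. Report both sets of pellet-to-supernatant ratios. Because fixation might itself produce clusters, also image living cells at their treatment temperatures. Claim recruitment under mild heat if stress induces foci there.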